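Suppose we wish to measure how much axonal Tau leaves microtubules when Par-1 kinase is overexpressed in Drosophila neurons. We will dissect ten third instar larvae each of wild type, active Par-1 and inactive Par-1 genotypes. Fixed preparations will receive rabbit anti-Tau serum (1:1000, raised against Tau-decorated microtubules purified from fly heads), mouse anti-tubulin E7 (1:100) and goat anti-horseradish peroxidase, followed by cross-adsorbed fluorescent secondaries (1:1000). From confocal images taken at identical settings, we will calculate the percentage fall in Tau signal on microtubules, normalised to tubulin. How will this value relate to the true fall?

At first sight, the percentage fall in staining should track the loss of Tau from microtubules. Imaging settings are identical, tubulin corrects for microtubule content, and inactive Par-1 controls for overexpression.

The difficulty is what the serum recognises. The rabbit was immunised with whole Tau-decorated microtubules, which contain abundant tubulin and probably other microtubule-associated proteins. With no affinity purification, the serum is likely to contain antibodies against these too. Their signal would lie exactly where we are measuring Tau and could remain after Tau had left. Cross-adsorbed secondaries cannot remove binding by the primary serum, and normalising to tubulin merely turns any anti-tubulin signal into a constant offset.

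That offset need not be large to matter. For illustration, if half the wild-type signal came from other proteins that stayed put, a true Tau loss of 80% would appear as 40%. Even a one-fifth contribution would reduce it to 64%. The inactive Par-1 larvae would carry the same background, so comparing against them would not correct the error.

Staining Tau-null axons under the same conditions would reveal the size of this background. We should then subtract it or, preferably, use a Tau-specific antibody that gives no signal in the null. With the serum as described, the measured fall will probably underestimate the true fall, by an amount these three genotypes cannot reveal.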